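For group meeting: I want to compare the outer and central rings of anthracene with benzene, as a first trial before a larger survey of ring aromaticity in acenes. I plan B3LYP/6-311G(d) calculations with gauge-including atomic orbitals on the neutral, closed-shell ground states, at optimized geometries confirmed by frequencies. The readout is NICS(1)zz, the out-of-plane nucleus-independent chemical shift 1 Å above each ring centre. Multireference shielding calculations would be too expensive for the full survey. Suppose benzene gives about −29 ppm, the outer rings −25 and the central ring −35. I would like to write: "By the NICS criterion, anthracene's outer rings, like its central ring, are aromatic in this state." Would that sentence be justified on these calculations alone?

The sentence needs the outer-ring value to be clearly diatropic, the calculation to be adequate for that sign, and the wording to claim no more than NICS measures.

The geometries are confirmed minima, and gauge-including orbitals handle the origin dependence. Taking the zz component at 1 Å reduces the sigma contribution. Basis and functional changes might move the values by a few ppm, but −25 is a long way from zero and close to benzene's −29 at the same level.

Am I trusting the closed-shell description too readily? Open-shell character grows along the acenes, so this could matter later in the survey. Anthracene, though, still has a substantial frontier orbital gap and a singlet ground state well below its triplet. I would expect a multireference treatment to adjust the magnitude, with no plausible route to erasing it.

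The weakest assumption is that a probe above one ring reports on that ring, since it feels every current in the molecule. Could the central ring be supplying the outer ring's signal? The outer probe sits about 2.4 Å sideways from the central ring's centre and only 1 Å up. That is outside the loop, where its field is much weaker and tends to deshield, so it cannot supply −25 ppm. A current around the whole perimeter does contribute, but that current actually encircles the outer rings, and counts as diatropic by this criterion.

Those shared currents would matter if I read −35 against −25 as a ranking of local aromaticity, or claimed that the central ring is more stabilized than benzene. My sentence does neither. It only classifies the rings, and names both the criterion and the state.

If the numbers come out as supposed, these calculations alone justify the sentence, and I can present it as written.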